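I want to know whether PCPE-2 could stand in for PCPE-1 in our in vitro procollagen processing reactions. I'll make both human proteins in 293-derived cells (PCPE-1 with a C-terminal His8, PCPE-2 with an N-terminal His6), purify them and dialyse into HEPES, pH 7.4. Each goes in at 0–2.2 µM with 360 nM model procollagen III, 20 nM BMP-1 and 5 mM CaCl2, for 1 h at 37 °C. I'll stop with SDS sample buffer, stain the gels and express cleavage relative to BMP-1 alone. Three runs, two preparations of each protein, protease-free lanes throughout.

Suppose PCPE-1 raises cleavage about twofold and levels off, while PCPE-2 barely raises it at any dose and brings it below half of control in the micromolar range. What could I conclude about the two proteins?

I'm starting from what this assay relies on with PCPE-1: a soluble, folded protein that binds the procollagen C-propeptide and doesn't cut the substrate itself. PCPE-2 has the same arrangement of two CUB domains and an NTR domain, mammalian cells should supply its disulphides, and the protease-free lanes will reveal contaminating proteolysis or overlapping bands. The method should transfer.

Could the opposite tag positions create the difference? An N-terminal tag sits near the CUB domains that drive enhancement, so I can imagine it weakening binding. But an inactive protein would leave cleavage near control, and a weaker enhancer would simply need a higher dose. To explain this result, six histidines would have to both erase enhancement and produce inhibition, which seems unlikely. Nor is zinc sequestration by the tag persuasive, since PCPE-1 brings a longer histidine tag at the same concentrations and still enhances.

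I also wonder whether something in the PCPE-2 stock, such as aggregate or purification carryover, could suppress cleavage. It would have to remove over half the activity in both preparations while sparing the PCPE-1 reactions. Dialysis into the same buffer makes imidazole or salt a poor explanation, and micromolar protein cannot deplete 5 mM calcium. Aggregation isn't strictly excluded, but nothing here points to it, and enhancement is also missing at low doses, where it would matter least. Meanwhile, PCPE-1's twofold rise shows that the assay has room to detect enhancement.

I would conclude that PCPE-2 cannot stand in for PCPE-1 in these reactions. PCPE-1 is a saturable enhancer, whereas PCPE-2 gives little enhancement and is a net inhibitor of BMP-1 cleavage of this procollagen III substrate at micromolar concentrations. The gels don't tell me whether it inhibits by binding the protease or the substrate, or whether it does so in tissues.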